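Plain acetone, with no base, elutes long-chain perfluoroalkyl acids (PFAS) from magnetite coated with primary-secondary amine (Fe3O4-PSA). When the particles are loaded from defatted milk extract at pH 6, 30 seconds of sonication releases enough to quantify. Acetonitrile and methanol, including acidified methanol, also release PFAS from them. The usual weak anion-exchange routine, which discards an organic wash and collects ammoniated methanol, would therefore throw PFAS away if the particles were sonicated in that wash.

One possible explanation is that binding is partly hydrophobic and acetone weakens it. Whether acetone releases nearly everything is not established. Labelled standards added before extraction correct for losses, so a good corrected recovery can hide incomplete elution.

Treat acetone as the eluent, and keep fluoropolymers away from samples. A workable procedure follows.

1. Add labelled standards to 2 g of milk. Extract with 2 mL of water, 2 mL of acetonitrile containing 0.1% formic acid, and 1 g of sodium chloride.
2. Centrifuge, freeze the supernatant at −20 °C for an hour, and filter out the fat.
3. Dilute 1 mL twentyfold with water and adjust to pH 6, which gives the most balanced recovery.
4. Vortex with 20 mg of particles for 10 minutes and separate magnetically. Using 30–50 mg lowers recovery for about half the compounds, and contact beyond 15 minutes also lowers recovery.
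5. Sonicate in 2 mL of acetone for 30 seconds. Longer gives no reliable gain. Acetonitrile gives similar recovery but is less precise and dries more slowly, while plain methanol gives acceptable recovery for fewer compounds.
6. Remove the particles, filter through 0.22 µm nylon, evaporate, and redissolve in 200 µL of methanol.

Run blanks and spiked milk with each batch, and expect corrected recoveries of about 80–120%. This works for C8–C14 carboxylic and C6–C10 sulfonic acids, though the C6 sulfonate binds less well. Limited evidence indicates that short-chain PFAS extract poorly. It is not established whether an unsonicated rinse elutes PFAS or whether other amine sorbents behave alike, so check any organic wash before discarding it.

If your sequence differs, keep every fraction until you have run spiked milk and a blank through it, adding labelled standards only after collection. Compare each fraction, including the loading supernatant, with the spike, allowing for the share of extract loaded.

If much is missing or unbound, trace that loss first. If another wash or a later basic eluate holds much, analyse it too. Otherwise, analyse the acetone alone.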